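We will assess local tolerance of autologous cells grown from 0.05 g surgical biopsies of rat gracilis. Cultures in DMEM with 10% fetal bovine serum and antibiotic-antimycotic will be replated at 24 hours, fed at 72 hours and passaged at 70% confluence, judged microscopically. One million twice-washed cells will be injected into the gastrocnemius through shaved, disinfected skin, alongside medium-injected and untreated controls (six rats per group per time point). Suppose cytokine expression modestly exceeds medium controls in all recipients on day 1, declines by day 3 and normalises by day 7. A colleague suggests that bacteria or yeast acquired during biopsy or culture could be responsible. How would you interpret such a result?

The medium-injected group accounts for the needle, the injected volume and any skin organisms carried inward, so the extra cytokine expression comes from the cell preparation. The question is whether microbes are a plausible part of that preparation.

Growing a million cells from a 0.05 g biopsy takes many days in rich medium. Bacteria or yeast able to grow despite the antibiotic-antimycotic would ordinarily cloud the culture, shift its pH or become obvious during the microscopic checks for confluence. Antimicrobials can conceal a small, suppressed population, but feeding, passaging and two washes would deplete it further. To explain this result, contamination would have to remain invisible in every separately grown autologous culture, yet deliver enough material to provoke a similarly modest response in every rat. Organisms picked up during biopsy or handling would more probably cause lost cultures or scattered, uneven reactions, and an infection taking hold would tend to persist or worsen through day 3. Contamination is therefore an unlikely explanation.

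By contrast, the time course is just what cell injection should produce. Some of the cells die in the first hours, releasing contents that activate macrophages and recruit neutrophils, and the response fades as the debris is cleared.

I would interpret the result as a mild, self-limiting innate response to the transplanted cells. On these cytokine measures, the graft is well tolerated locally, with no excess inflammation remaining at day 7.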